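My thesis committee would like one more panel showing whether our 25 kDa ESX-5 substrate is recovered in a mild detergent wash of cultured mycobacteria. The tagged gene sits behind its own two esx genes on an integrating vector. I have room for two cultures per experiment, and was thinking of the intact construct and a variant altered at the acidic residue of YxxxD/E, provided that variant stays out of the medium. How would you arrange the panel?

Give the second flask to a construct with the two esx genes deleted. In Mycobacterium marinum, one ESX-5 substrate with this arrangement remains detergent-extractable even when a motif mutation abolishes its release. Deleting its pair removes the signal from both medium and extract while leaving protein in the cells. Your protein is a different case, so assume that a clean medium lane cannot vouch for the wash.

Harvest both cultures together and concentrate the supernatants with TCA. Give the intact cells 30 minutes of rotation at room temperature in 0.5% Genapol X-080 in PBS, then separate cells and extract. Probe all three fractions for your tag, the lysis marker GroEL and the secretion and extraction marker PE_PGRS.

Run dilutions of the intact sample alongside. At equal cellular substrate signal, its extract should show a band while the deletion's is blank. If the deletion retains a band or expresses too poorly, try an ESX-5 mutant and stain intact bacteria. With the expected contrast, present six lanes: cells, supernatant and extract for the intact construct and the pair deletion.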